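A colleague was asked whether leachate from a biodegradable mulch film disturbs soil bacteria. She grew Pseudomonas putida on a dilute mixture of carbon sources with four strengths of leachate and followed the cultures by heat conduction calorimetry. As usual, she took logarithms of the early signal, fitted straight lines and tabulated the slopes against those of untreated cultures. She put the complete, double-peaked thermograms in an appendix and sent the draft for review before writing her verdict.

The slopes alone cannot support a verdict. They describe only the opening metabolic phase, while the appendix shows another that may respond quite differently. Each slope also combines maximal rate with nutrient saturation, so similar slopes can conceal large, opposing changes. The existing recordings should be reanalyzed as follows.

1. Display heat flow P as a function of its integral H. This removes lag differences and often lines up the transitions.

2. Use the peaks and shoulders to define successive segments, with H counted from the start throughout. Do not add them as overlapping components. Discard transitions and stress-related tails.

3. Assign each segment its own curve, P = r0·H·(H0 − H)/(H0 − H + Hf). The parameters are the nutrient-saturated rate r0, the projected exhaustion heat H0 and the half-saturation constant Hf. Include the inoculum's heat equivalent in the leading H if it matters.

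4. From the segment's summit (Hm, Pm), generate candidates for s between 0.5 and 1: H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1), and Hf = Hm·(1 − s)²/[s(2s − 1)]. Select the closest fit, then repeat with nearby summit positions.

5. Look for a residual standard deviation under about 1.5% of peak power. Verify that r0·H0/(H0 + Hf) reproduces the first segment's starting slope, and that the results survive changes in fitting window and peak height. Distrust r0 and Hf when s approaches 0.5, and do not fit segments peaking before half of H0.

6. Most importantly, compare each phase with its untreated counterpart through x = Hf,untreated/(Hf,untreated + Hf,leachate) and y = x·r0,leachate/r0,untreated. Connect the points in order of leachate strength. Distance from (0.5, 0.5) measures the effect. A downward path indicates a lower maximal rate, a path toward the origin lower apparent affinity, and a horizontal path compensation. Any y above 0.5 indicates stimulation.

The verdict should quote both coordinates for both phases and specify what any IC50 refers to, without claiming a mechanism. Support for this analysis is limited to a few metal-exposed cultures, so she needs replicates. She should also check that heat tracks biomass, and whether oxygen runs out in her ampoules.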